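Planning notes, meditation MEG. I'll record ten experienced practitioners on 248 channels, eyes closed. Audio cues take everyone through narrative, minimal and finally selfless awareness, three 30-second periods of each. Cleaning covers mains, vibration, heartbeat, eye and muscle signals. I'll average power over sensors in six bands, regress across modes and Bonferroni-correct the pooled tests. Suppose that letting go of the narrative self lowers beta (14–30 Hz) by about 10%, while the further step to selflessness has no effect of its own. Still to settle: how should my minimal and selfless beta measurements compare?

I'll start at the cortex, setting narrative beta to 100. On my assumption it falls to 90 in minimal awareness and stays there in selfless awareness, since the narrative self is absent from both.

Selflessness always comes last, so could elapsed time lower it further? Drowsiness or a slow transition could, but the nine periods total only four and a half minutes, and these are practised meditators. Mimicking a second step would take another 10% or so between neighbouring conditions. A small drift is plausible, but nothing here suggests one that large.

Next, the field reaches the sensors, where head settling could change its strength. Averaging across the helmet softens that, and movement should be slight over this interval. Cleaning removes most of the muscle activity that could leak into beta, and treats both states alike.

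Finally, the band averages enter the regression, which leaves the shape behind. Values of 100, 90 and 90 give a slope of minus five per mode despite a flat second step.

I should therefore expect minimal and selfless beta to be about equal, both roughly 10% below narrative. I'll report the two adjacent contrasts with confidence intervals, so that an overall slope isn't read as a progressive decline.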